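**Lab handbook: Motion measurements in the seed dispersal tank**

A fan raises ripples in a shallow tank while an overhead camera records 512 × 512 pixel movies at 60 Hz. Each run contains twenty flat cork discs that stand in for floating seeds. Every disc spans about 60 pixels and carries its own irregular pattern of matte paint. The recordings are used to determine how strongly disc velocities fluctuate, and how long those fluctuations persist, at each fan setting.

The usual approach is Kanade-Lucas-Tomasi tracking with a small window and several pyramid levels, whose weakness is that it can jump between look-alike ripples on bare water. Such footage needs a window near 129 × 129 pixels, one level and a forward-backward limit of about 8 pixels. Here the targets are rigid, individually patterned discs, so that ambiguity is absent and the usual approach applies.

1. **Set a 31 × 31 window and three pyramid levels.** In `vision.PointTracker`, these are `BlockSize` and `NumPyramidLevels`. This window fits within a disc, whereas a very large one would include water and neighboring discs.

2. **Set `MaxBidirectionalError` to 0.25 pixels.** A solid marking followed forward and then backward should return almost exactly to its starting point.

3. **Detect minimum-eigenvalue features in each interval's middle frame.** Keep those well inside the discs so that their windows contain painted texture.

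4. **Track 32 frames each way, and repeat for many intervals.** Starting in the middle captures more short-lived trajectories, and repeated seeding supplies enough complete ones.

5. **Play the movie with the tracks overlaid.** Check for slipping points and isolated velocity spikes, because errors of this kind exaggerate fluctuations.

6. **Calculate v(t) = x(t+1) − x(t).** This gives pixels per frame, so multiply by 60 for pixels per second.

7. **Subtract the mean over all trajectories in the run.** Then calculate variance and autocorrelation. Centering each trajectory separately would introduce artificial negative correlation at long lags.

8. **Record the fraction of tracks that survive.** Analyzing only successful tracks tends to underestimate variance and kurtosis, so readers need to know how many were lost.

9. **Report the results as image motion of the discs.** Points on one disc move together and must not be counted as independent measurements.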